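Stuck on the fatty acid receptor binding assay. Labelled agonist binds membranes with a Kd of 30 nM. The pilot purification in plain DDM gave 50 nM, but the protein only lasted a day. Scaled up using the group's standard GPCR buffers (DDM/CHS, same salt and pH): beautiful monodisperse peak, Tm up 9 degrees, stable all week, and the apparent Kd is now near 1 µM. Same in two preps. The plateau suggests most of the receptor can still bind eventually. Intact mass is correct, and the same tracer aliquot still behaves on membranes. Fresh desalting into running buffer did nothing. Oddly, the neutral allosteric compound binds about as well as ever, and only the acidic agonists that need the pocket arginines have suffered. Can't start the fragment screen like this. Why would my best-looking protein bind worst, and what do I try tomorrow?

The likeliest culprit is CHS. Its hemisuccinate is a carboxylate on a greasy scaffold that concentrates in micelles, so it may compete for the pocket arginines while stabilising the receptor. That fits the preserved plateau and unaffected neutral compound, and desalting into CHS buffer would not remove it. Alternatively, the negatively charged micelles may repel acidic agonists, or the sterol may favour an inactive conformation.

Tomorrow, rebind small aliquots to affinity resin and wash with about 20 column volumes of plain DDM. Measure Kd immediately, adding back zero, a tenth, a third and all of your usual CHS at fixed DDM. Match the pilot's DDM concentration, since extra micelles soak up lipophilic tracer. Recovery to about 50 nM, reversed by CHS, identifies the cause, and a linear rise in Kd with CHS would fit competition. Bound CHS may survive washing, so if affinity stays weak, make a small prep without it from solubilisation onward before ruling it out.

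Include a sample with cholesterol instead, as far as it dissolves. Good binding there implicates the succinate, whereas weak binding suggests a conformational effect, which mini-G protein may reverse.

For the screen, try CHS-free LMNG or GDN at about 0.01%, falling back on POPC/cholesterol nanodiscs. Choose by Kd and binding capacity retained over a week in your screening DMSO concentration, because Tm alone can reward a blocked pocket.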